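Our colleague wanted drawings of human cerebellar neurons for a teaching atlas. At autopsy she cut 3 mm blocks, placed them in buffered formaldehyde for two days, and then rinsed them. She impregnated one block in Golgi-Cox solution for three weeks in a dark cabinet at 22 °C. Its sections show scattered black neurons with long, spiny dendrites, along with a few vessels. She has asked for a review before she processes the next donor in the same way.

Most people would start with room-temperature impregnation, as she did, and here that is the right choice.

Warm incubation becomes a problem when brain has been frozen unfixed and then thawed. Such tissue digests itself quickly, probably before the stain penetrates, and needs about a month in ice water to retain its neurons and spines. Her blocks, however, spent two days in formaldehyde, which halts that digestion. Cold has no established benefit for fixed tissue, and it would slow filling and could shorten the visible dendrites she wants to draw.

She should continue as follows.

1. Cut, fix and rinse the next blocks as before, keeping the fixation time constant because fixation itself affects Golgi staining.
2. Immerse them in a solution containing 1% each of mercuric chloride, potassium dichromate and potassium chromate. Use gloves and a fume hood, and collect all liquids as hazardous waste.
3. Keep the sealed jar in darkness at room temperature for three weeks. Renew the solution after the first day and weekly thereafter.
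4. Transfer the blocks to 30% sucrose for three days, then cut 100 µm cryosections.
5. Rinse the sections, darken the deposit with her usual ammonia developer, and treat them with sodium thiosulfate. Wash, dehydrate, clear and mount them.
6. Inspect a spare piece first, recording somata per field, spines per 100 µm and branching. Judge completion by spines and branches, since soma counts settle earlier. If filling is incomplete, leave the other blocks in solution longer.
7. Draw well-isolated cells, excluding the vessels that commonly stain in unperfused tissue.

The scattered labelling is no cause for concern. Golgi methods normally fill only a small fraction of neurons, and her long, spiny dendrites indicate that the preparation is working. The next donor can go ahead on the same schedule.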